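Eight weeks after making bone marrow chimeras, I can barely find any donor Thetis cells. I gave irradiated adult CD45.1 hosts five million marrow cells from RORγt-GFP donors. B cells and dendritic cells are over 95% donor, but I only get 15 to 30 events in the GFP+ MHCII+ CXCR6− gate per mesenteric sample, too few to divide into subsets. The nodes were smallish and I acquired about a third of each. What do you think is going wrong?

The likeliest problem is that you have built an adult system for cells that mainly develop in early life. Thetis cells peak in mesenteric nodes at around two weeks of age and are scarce in adults. Adult marrow is a poor source of their progenitors, and an irradiated adult node probably a poor niche. Your B cell and dendritic cell chimerism shows that the graft took, so more marrow or a longer wait is unlikely to help.

Sampling makes it worse. Acquiring everything would give you only 45 to 90 events per mouse, still too few for four subsets. A smaller possibility is that you are losing cells through digestion or dim GFP. TC I is often reporter-negative in pups, so also try counting it as donor Lin− CXCR6− MHCII-high NCAM1+ cells regardless of GFP. That gate needs validating in adult chimeras, starting with Aire staining, and won't rescue the other subsets. Also check that the donors were heterozygous if this is the knock-in reporter, because homozygotes lack RORγt.

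To separate these, process a P14 reporter pup, an unmanipulated age-matched adult reporter and a chimera together, with counting beads and a GFP-negative control. If the pup looks good and both adults are sparse, age is the explanation. If the intact adult clearly exceeds the chimera, suspect the graft source or irradiation damage. If even the pup is poor, fix the digest and detection first.

For the remaining chimeras, take the whole mesenteric chain, pool five or six mice and acquire the entire sample. That should give roughly 250 to 500 events, enough for the larger subsets, with each pool counting as one replicate. Confirm that they are CD45.2+ CD45.1−, since a little autofluorescent background matters at these numbers.

Next time, I would transfer E13.5 to E14.5 fetal liver into congenic newborns, starting with one to two million cells by the facial vein or intrahepatically after light conditioning, and analyse at two to three weeks. Expect lower chimerism, and include an adult marrow arm to separate source from host age. If you only need to test whether a gene acts within Thetis cells, conditional deletion analysed at P14 may be easier, bearing in mind that RORγt-Cre also targets ILC3s and T cells and misses part of TC I.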